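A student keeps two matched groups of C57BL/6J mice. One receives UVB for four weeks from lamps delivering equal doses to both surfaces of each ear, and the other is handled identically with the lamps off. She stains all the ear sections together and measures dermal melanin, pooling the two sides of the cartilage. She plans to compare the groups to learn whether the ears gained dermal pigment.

Question 1. When does an ear experiment overstate dermal darkening?

Answer. It does so when one face is irradiated and the shaded face, whose melanin can sink below normal, serves as the reference.

Question 2. Does that apply here?

Answer. It does not, because both faces were lit and her reference comes from separate, unexposed mice.

Question 3. How should she proceed?

Answer. She should follow her plan, averaging pooled melanin area per millimeter within each mouse and reporting the ratio of group means with its confidence interval.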